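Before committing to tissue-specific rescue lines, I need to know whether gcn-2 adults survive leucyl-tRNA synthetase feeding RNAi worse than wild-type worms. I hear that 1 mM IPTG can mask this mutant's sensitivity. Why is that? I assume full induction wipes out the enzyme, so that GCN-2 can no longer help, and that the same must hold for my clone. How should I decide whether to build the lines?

On rrt-1 RNAi, both genotypes die about equally early at 1 mM, while at 0.25 mM the mutants live roughly 10% less than wild type. Residual enzyme at the lower dose is the best guess, though run-to-run scatter might instead be concealing a small gap at 1 mM. Your clone could behave differently.

Induce liquid cultures at both doses and test both genotypes together, with matching empty-vector controls and about 100 worms per group. Build the lines if a control-adjusted deficit repeats, and assay them at whichever dose shows it better.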